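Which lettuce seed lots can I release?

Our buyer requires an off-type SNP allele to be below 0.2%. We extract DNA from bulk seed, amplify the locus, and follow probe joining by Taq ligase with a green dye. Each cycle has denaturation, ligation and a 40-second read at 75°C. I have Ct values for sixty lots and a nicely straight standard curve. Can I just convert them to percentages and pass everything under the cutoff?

**Best answer:** First establish that you can quantify 0.2%. Pure seed also produces signal in ligase chain reaction, and a straight curve with good efficiency can coexist with enough background to fail clean lots or obscure contaminated ones.

Your read is the first thing I would change. It seems to act as a second ligation step, even 5–10°C above the probes' predicted Tms. Wrongly joined probes become templates, so ten surplus seconds can cost you a factor of three in both limits.

1. Check that each strand has a shorter probe with a Tm of 65–67°C beside one at 69–70°C. The joined product should melt at least 10°C higher.
2. Take every PCR to plateau to even out input. Add exonuclease I and phosphatase, heat-inactivate after digestion, and dilute 100- to 400-fold. Set up ligations on ice.
3. Ligate for about 6 seconds at 54°C, and **make the read as brief as your machine reliably permits**. That may be 15–30 seconds.
4. From a melt curve, pick the hottest read that leaves the product double-stranded, then try one-degree adjustments. Slightly too cool can mean much more scatter.
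5. At every setting, run frequency standards and about 25 true-to-type samples. Fit Ct = a + b × log10(frequency). Using the true-to-type mean m and standard deviation s, calculate 10^((m − k × s − a)/b), with k = 3 for detection and 10 for quantification. Keep the setting with the lowest limits.
6. Test known genomic mixtures. Estimated against true log frequency should have a slope near one and an intercept near zero.

Then rerun the lots. Provided your quantification limit is below 0.2%, release those under the cutoff after allowing for measurement and seed-sampling uncertainty.

Don't start by buying another ligase, since timing is the likelier fix. This behaviour has not been widely characterised, so repeat step 5 whenever you alter a hold.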